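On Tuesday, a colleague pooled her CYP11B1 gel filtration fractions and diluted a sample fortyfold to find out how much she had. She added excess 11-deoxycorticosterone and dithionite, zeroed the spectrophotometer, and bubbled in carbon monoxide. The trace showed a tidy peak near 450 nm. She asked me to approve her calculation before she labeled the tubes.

The labels would probably understate the concentration. Even with excess steroid, dithionite leaves some CYP11B1 ferric and unable to bind CO, and zeroing hides that portion. She should repeat the measurement with 5 mM Cymal-5 replacing the steroid. Once the absolute spectrum shows a 448 nm peak with no remaining 392 nm peak or 420 nm bump, the stock in µM is (ΔA450 − ΔA490) × 40 / 0.091 for a 1 cm cell. Alternatively, she can read the pure, steroid-saturated enzyme without dithionite and calculate A393 × 40 / 0.096.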